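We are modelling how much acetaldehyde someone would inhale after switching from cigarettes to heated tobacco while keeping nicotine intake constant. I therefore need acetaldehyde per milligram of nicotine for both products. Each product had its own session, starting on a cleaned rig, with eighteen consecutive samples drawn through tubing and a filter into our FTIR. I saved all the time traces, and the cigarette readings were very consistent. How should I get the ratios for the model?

The usual first move is to drop the opening sticks as conditioning and divide the settled averages. That could inflate your heated-tobacco ratio. Condensate collecting in the tubing and filter can increasingly retain nicotine while acetaldehyde passes through. If you lose half the nicotine, your predicted exposure doubles. Cigarettes may never show this behaviour.

Establish the denominator first:

1. For each stick and compound, multiply total diluted flow by the integrated, background-corrected mass concentration, including the tail. Use matching temperature and pressure.
2. Plot nicotine yield and lag, meaning nicotine's peak time minus acetaldehyde's, against stick number.
3. Retain sticks from the very first, stopping before lag grows or yield declines. Three or four is a starting point. A lag increase beyond one measurement interval is a sensible but untested cutoff.
4. Repeat in short runs, cleaning the lines and replacing the filter each time.
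5. Calculate each run's ratio from its retained sticks, and give the model the mean and spread across runs.

Evidence for this drift is narrow, so confirm that cleaning restores the signal and compare nicotine with pad collection and chromatography.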